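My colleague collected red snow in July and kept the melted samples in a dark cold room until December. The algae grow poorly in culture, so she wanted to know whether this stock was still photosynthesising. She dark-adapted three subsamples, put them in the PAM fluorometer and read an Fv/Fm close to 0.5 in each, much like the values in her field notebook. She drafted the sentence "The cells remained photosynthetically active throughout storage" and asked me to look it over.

Her sentence needs a rapid light curve behind it. Fv/Fm describes the potential efficiency of whatever photosystem II still fluoresces. After months in storage, it can look normal in cells with no measurable electron transport, however well the replicates agree.

I would have her expose each dark-adapted subsample to nine increasing light steps of 20 seconds, reaching an irradiance that saturates fresh snow algae. At each irradiance E, she should calculate the yield Y = (Fm′ − F)/Fm′ and the relative electron transport rate, rETR = 0.5 × Y × E. A measurable response would justify calling the cells active in December. If there is none, she should check the instrument with a filtered blank and active algae, then report transport as undetectable. The cells might still be dormant, which she could test by repeating the curves over a week or more in favourable conditions.

For now, her draft should read: "Variable fluorescence remained detectable, but this alone does not establish active photosynthesis."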